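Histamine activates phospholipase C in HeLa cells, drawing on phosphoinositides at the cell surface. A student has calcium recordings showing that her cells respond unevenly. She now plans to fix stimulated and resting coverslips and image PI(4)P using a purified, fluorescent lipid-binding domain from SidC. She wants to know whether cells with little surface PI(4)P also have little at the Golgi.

Stain both pools together: fix for 20 minutes with 37°C 4% paraformaldehyde/0.2% glutaraldehyde, quench, then apply 500 nM SNAP-P4C with 0.5% saponin and 5% BSA for 45–60 minutes on ice. Wash cold and post-fix.

This follows from how signal arises. Intensity reflects unoccupied lipid multiplied by detection efficiency, which depends on both reagent and preparation. For antibodies, saponin gives poor Golgi efficiency and digitonin poor surface efficiency, forcing separate samples. Here, surface, Golgi and endosomal efficiencies are all usable, though possibly unequal. Each cell therefore supplies the paired values her correlation requires.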